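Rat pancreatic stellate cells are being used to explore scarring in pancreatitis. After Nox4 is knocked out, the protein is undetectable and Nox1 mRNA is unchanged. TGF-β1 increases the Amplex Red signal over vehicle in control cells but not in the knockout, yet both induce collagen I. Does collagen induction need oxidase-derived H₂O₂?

The assay sums all sources of released H₂O₂. Let B be basal production and S the stimulated increment, so that fold change = (B + S)/B. Once S is zero, this equals one however large B becomes.

B can grow because oxidase output depends on partners as well as the catalytic subunit. NOX1 may sustain a higher baseline at unchanged expression while p22phox, which it shares with NOX4, rises. Collagen induction could then still have the peroxide it needs.

You must therefore recover B. Using standards, calculate H₂O₂/(mg protein × hours) for both genotypes, with and without TGF-β1. Low, flat knockout rates indicate depletion, whereas high, flat rates suggest another source.

Next, measure the other oxidases and p22phox, NOXO1, NOXA1 and RAC1, confirming changes by immunoblot. Transiently silence Nox1 in the knockout. If H₂O₂ and collagen induction both fall, confirm redundancy with single and combined knockdowns in unedited cells and a second line.

Findings differ between laboratories, and a causal role for p22phox is unproven, so check this in your pancreatic cells.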